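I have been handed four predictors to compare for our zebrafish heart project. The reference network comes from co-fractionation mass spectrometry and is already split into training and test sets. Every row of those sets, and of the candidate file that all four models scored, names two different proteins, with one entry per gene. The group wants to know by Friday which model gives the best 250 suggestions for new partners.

I will start by ranking each model's candidates, with training pairs left out, and calculating precision as the number of test interactions in its top 250 divided by 250. All four get the same candidates and the same test set, so the figures will be comparable.

Is there any reason to divide up the ranking first? There would be if a protein could be paired with itself. In maps that record homodimers, self-pairs are positive much more often than other pairs, and a model can reach first place by filling its list with them. It can even do well at the bench while offering hardly any new partners. With such data I would count the self-pairs and score the two kinds of pair separately.

Here, though, every row names two different proteins, in training, testing and prediction alike. No model can collect credit for a homodimer, and there is nothing to remove.

So I will run the ordinary comparison, add the area under each precision-recall curve, and send the group the ranking with the hit counts behind it.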